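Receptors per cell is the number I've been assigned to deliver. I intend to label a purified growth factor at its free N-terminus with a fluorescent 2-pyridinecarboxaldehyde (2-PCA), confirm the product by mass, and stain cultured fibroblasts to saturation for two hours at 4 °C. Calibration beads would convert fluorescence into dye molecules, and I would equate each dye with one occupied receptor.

First I must dialyze the conjugate for 24 hours at 4 °C and count dyes per molecule by intact mass spectrometry. Dialysis alone is no guarantee, since it strips additional 2-PCA labels from RNase A and myoglobin yet leaves them on the cytochrome CjX183-D. My ligand could go either way, and retained extras would inflate the receptor number, while bare ligand would lower it.

I'll recount after two more hours of dialysis under staining conditions. If extras remain or labeling is too sparse, I'll screen other reagents. Otherwise, I'll stain and allow for the unlabeled fraction.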